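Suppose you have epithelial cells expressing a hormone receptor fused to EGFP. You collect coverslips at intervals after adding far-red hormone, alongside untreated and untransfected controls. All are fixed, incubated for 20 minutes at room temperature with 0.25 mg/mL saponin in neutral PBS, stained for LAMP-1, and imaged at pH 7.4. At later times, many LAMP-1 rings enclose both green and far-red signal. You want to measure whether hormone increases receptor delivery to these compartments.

Before measuring green in an acidic organelle, ask whether it was able to shine. EGFP is mostly dark at lysosomal pH, and it can remain hidden in cells that have only been fixed and stored in neutral buffer. Leftover acidity is the suspected reason, though that is unproven.

Now look at the preparation. Every coverslip received saponin at neutral pH and was imaged in neutral buffer. The compartments have already been opened to that buffer, so trapped acid is no concern, and ordinary colocalization analysis will do.

First, confirm that the images share acquisition settings and contain no saturated pixels. Display them on the same scale.

Second, use the untransfected cells to establish how much green comes from autofluorescence.

Third, draw compartment masks from LAMP-1 alone, filling each ring to include its interior. Apply the same rule to every image.

Fourth, subtract background and measure GFP and hormone within the masks. Record GFP both as an intensity and as a fraction of the whole cell's signal, since expression varies among cells.

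Fifth, compare treated and untreated cells at each time, using independent experiments as your replicates. A rise with hormone supports hormone-dependent delivery. Call the destination "late endosomes and lysosomes", because LAMP-1 marks both.

Sixth, state in your methods that the cells were permeabilized. Where a compartment has no measurable green, describe GFP as not detected, since any tag already digested is invisible.

Finally, if you also want to know whether the receptor is being used up, track its total amount across 24 hours by blotting or flow cytometry, using a probe that hormone does not compete with. Falling levels would favour degradation, while unchanged levels would leave your evidence for delivery standing. For the delivery question, the coverslips you have are suitable.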